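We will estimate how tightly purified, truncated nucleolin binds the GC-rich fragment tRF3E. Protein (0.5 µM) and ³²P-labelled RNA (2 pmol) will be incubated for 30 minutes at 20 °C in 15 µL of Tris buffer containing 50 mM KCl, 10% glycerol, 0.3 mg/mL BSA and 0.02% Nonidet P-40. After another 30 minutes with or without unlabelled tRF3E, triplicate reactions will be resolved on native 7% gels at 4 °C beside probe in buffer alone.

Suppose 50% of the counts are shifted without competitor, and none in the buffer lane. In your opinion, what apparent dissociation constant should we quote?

At half occupancy, the dissociation constant equals the free protein concentration, so the first question is how much protein the probe consumes. Two picomoles in 15 µL is about 133 nM RNA. With half shifted and one-to-one binding, the complex and free RNA are each about 67 nM, leaving 433 nM of the original 500 nM protein free. Depletion is therefore a modest correction of about 13%.

A GC-rich RNA could also form dimers or other slowly migrating structures that resemble a complex. To matter, these would need to account for an appreciable share of the shifted counts. The buffer lane shows none, which argues against both spontaneous self-association and a shift caused by buffer components such as BSA.

Some complex could dissociate during electrophoresis, making binding appear weaker. A twofold error would require true occupancy of about 65% to fall to 50%. A cold native gel limits such loss, and nothing described suggests it, although pronounced smearing between the bands would. This ordinary dependence on assay conditions is part of what the word apparent covers.

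The value to quote is an apparent dissociation constant of about 0.4 µM, calculated as 433 nM × 67 nM / 67 nM, or 0.43 µM. It should be described as a single-concentration estimate at 20 °C in 50 mM KCl, assuming one-to-one binding and fully active protein. The competitor lanes test whether binding is reversible and saturable and do not enter this calculation, while a protein titration would refine the figure.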